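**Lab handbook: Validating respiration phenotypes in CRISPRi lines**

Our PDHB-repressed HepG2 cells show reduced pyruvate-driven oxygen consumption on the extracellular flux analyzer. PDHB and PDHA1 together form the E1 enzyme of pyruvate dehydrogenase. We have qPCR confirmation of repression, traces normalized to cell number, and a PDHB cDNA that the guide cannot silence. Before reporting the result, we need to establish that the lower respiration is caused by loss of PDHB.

1. **Obtain a PDHA1 construct as well.** PDHB functions only in assembled E1. Untargeted PDHA1 may still be too scarce to support the added protein, so PDHB alone can fail to restore respiration.
2. **Blot soluble and total PDHB, expressed with and without PDHA1.** Total lysate can conceal aggregation.
3. **Run repressed cells with empty vector, PDHB, PDHA1 and both, beside a non-targeting control.** This is the decisive comparison. Recovery with only the pair supports specificity, while failure of PDHB alone does not convict the guide.
4. **Use matching promoters, and also express PDHA1 and the pair in unrepressed cells.** The subunits must appear together, and overexpression may itself change oxygen consumption.
5. **Titrate PDHB with PDHA1 present.** Keep the lowest dose that reaches control respiration, since underdosing can leave rescue incomplete.
6. **Repress PDHA1 separately.** A similar defect implicates the enzyme.

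This precaution is borrowed from limited evidence on another complex. Step 3 shows whether our line needs it.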